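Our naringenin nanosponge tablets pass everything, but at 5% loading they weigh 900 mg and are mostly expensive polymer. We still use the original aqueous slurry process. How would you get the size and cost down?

I'd replace the aqueous slurry with ethanol loading and aim for 15 to 20% of the powder's weight. Naringenin's poor water solubility is probably what limits you now, since only dissolved drug can enter the network. Assuming about 45 mg per tablet, 15% needs 300 mg of loaded powder, giving a tablet near 400 mg with about 70% less polymer.

Capacity depends on the polymer, so test yours first. Carbonate networks are a good start, while pyromellitic ones can turn sticky in ethanol. Stir 5 mg/mL polymer with 10 mg/mL drug in absolute ethanol for 48 hours at room temperature in the dark, filter, dry the solid for about three days at 25 °C and assay it. Roughly 90% of the drug stays in the filtrate, so plan to recover it.

If that is too costly, dissolve the drug in warm ethanol, mix in the polymer, evaporate with agitation and vacuum dry at 40 to 50 °C, trying 10, 15, 20 and 25%. Either way, take the highest loading that shows no crystals by powder XRD and matches your current dissolution.

If that falls short, there are three good alternatives:

- Add 5 to 10% PVP or HPMC if the drug recrystallises, as either can help keep it amorphous.
- Use kneading with a little aqueous ethanol, or co-milling, if solvent handling is the obstacle.
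- Try a PVP or HPMCAS solid dispersion if cost dominates and the nanosponge is only there to improve dissolution.

With less polymer the blend will compress differently, so start with about 20% microcrystalline cellulose, 3% croscarmellose and 0.5% magnesium stearate. Before committing, check residual ethanol and repeat XRD and dissolution after a month at 40 °C and 75% humidity, since higher loadings tend to fail on storage. Keep your present tablets as the control.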